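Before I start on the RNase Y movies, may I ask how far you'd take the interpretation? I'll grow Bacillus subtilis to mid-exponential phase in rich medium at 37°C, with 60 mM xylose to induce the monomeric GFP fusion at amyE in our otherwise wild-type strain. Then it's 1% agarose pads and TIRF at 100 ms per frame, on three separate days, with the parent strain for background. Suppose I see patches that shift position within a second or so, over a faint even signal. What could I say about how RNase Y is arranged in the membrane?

Your movies would show the tagged enzyme in the strip of membrane nearest the coverslip. Monomeric GFP makes tag-driven clustering unlikely, and the parent strain will tell you how much of the faint even signal is autofluorescence, which matters after growth in rich medium.

The extra copy deserves thought, because you are adding induced fusion to native RNase Y. To create patches from nothing, it would have to push the protein past a clustering threshold that the native level never reaches. RNase Y already self-associates, and nothing you describe suggests large, stationary aggregates. I think altered patch size or number is more likely than a wholly artificial pattern, although mobility alone cannot exclude that. An anti-RNase Y blot and a lower xylose concentration would show how much dosage matters.

The imaging also limits the description. As a rough estimate, a membrane protein diffusing at 0.1–0.5 µm²/s moves 0.2–0.45 µm during one exposure, so fast molecules blur into an even signal while slower or brighter ones stand out. Chance fluctuations can look patchy too, but patches that remain traceable over successive frames and clearly exceed single-GFP brightness would be hard to explain that way.

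You could reasonably say that, under these conditions, RNase Y-GFP is unevenly distributed in the membrane, in dynamic patches that rearrange on a timescale of about a second. Any even signal above the parent level is consistent with an additional dispersed or rapidly moving pool. I would stop short of assigning copy numbers, degradosome membership or catalytic activity, or of saying that patches assemble and dissolve, since they can simply leave the TIRF field. A functional sole-copy fusion at the native locus would let you extend the description to normal expression levels.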